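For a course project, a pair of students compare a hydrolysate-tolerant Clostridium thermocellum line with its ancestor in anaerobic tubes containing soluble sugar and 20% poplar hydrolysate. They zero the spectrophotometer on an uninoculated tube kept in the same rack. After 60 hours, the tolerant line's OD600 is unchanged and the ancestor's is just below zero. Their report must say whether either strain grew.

**How can a reading fall below zero?**

Either strain can lighten poplar hydrolysate, leaving its liquid paler than the uninoculated tube.

**Does the unchanged reading establish that nothing grew?**

No. Lost color could have cancelled added turbidity, so growth remains undecided.

**What would decide it?**

Repeat the cultures, sampling from inoculation onward. Measure each sample against water, spin out the cells, and subtract its own supernatant's reading at equal dilution and path length. Growth raises this difference beyond replicate scatter. Because the correction needs checking on each material, count cells in doubtful tubes too.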